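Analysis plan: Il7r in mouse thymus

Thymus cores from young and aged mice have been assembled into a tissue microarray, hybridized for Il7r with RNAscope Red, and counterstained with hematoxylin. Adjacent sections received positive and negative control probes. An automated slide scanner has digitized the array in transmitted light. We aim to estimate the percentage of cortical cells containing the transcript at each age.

These scans record light passing through both red precipitate and hematoxylin. Cortical thymocytes are tightly packed and mostly nucleus, so sparse dots may disappear while strong expressers remain visible. Because the precipitate fluoresces, we will rescan the same array in the Cy3 channel before calling any cell negative. We will count fluorescent dots within brightfield cell outlines, using thresholds from the negative probe at identical settings. Evidence for masking is qualitative and comes from marrow, so we will score the same thymic cells both ways to measure any undercount.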